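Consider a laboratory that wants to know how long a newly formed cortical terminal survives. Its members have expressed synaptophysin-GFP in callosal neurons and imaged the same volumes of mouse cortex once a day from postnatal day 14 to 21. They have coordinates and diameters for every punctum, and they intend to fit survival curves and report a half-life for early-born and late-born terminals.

A survival curve requires that each object be recognizable at the next observation. Developing presynaptic puncta do not meet this requirement, because they can move, split and merge within minutes. Every relocation ends one apparent lifetime and starts another, so half-lives come out too short, probably most severely in the youngest animals. Large puncta also move, which defeats size filtering, and a wider search radius picks up neighbors.

The daily series supports a different quantity, net density change. Count puncta in the same 3D volume with fixed settings, omitting sessions with bone regrowth or shifted punctum brightness. Compute D = count/volume and 100 × (D₂ − D₁)/D₁ for each field. Constant density does not imply long life, since gains and losses may cancel.

To follow individuals, collect stacks every 30 seconds for up to 30 minutes at each age, and score movement, splitting and merging. The error in daily turnover has not been measured, so no correction factor is available. Withhold half-lives unless such movies show negligible travel beyond the matching radius.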